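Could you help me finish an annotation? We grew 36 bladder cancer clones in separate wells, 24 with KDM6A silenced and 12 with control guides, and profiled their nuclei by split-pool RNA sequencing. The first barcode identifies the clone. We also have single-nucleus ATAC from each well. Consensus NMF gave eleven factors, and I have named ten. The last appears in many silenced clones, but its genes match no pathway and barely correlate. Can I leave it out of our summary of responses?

First test whether that factor marks unusually dissimilar cells and dispersed clones, compared with factors from shuffled data. NMF can pool cells that each switch on different genes, so dropping it could hide a major response.

Fit both arms together, with usages summing to one per cell. Confirm that the factor rises with silencing and that another captures baseline identity.

For similarity, take each factor's top 20 genes and the top 5% of cells with nonzero usage. Draw up to 100 cells 200 times, recording median pairwise cell-cell and gene-gene Pearson correlations. Benchmark against a coherent program such as interferon. Repeat the gene calculation in equally sampled usage bins, since a variability axis stays incoherent even at the top.

For dispersion, take clones with at least 20 cells and find the median distance to their centroid in 30 principal components. Compute its Spearman correlation with median usage.

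Now permute each gene independently across cells, using 1,500 variable genes plus the factor's top 50. Refit eleven factors on each of 30 shuffles, and compute every null factor's similarity and correlation with the observed dispersion. Use P = (1 + null values at least as extreme)/(1 + null factors). You are looking for lower similarity and higher correlation than the null.

Then correlate every factor's clone-level usage with median ATAC peak entropy across cells, using well-detected regulatory peaks. Yours should stand out positively. Because shuffling cannot exclude depth artifacts, repeat the associations at matched depth and within silenced clones. In another line, look for these properties even if the genes differ.

If everything agrees, report a signature-poor axis of transcriptional variability, whose cells share no state. If it tracks quality, call it technical, and otherwise leave it unresolved. The precedent is limited to one regulator in some pancreatic cancer lines, so your own tests must decide.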